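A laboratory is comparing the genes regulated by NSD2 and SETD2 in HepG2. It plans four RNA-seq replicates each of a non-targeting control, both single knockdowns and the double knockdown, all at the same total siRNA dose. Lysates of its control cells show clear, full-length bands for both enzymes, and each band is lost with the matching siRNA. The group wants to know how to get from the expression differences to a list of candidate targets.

Begin with what a transfection does. Let B be an enzyme's baseline amount and f the fraction removed. If a gene responds with sensitivity s, its change relative to control is approximately

D = s × f × B + O + e,

where O is the off-target effect and e is noise. Only the first term reports on the enzyme, and only that term requires the enzyme to be present.

As B approaches zero, D approaches O + e, however good the siRNA. Replication reduces e but leaves O. It follows that B must be established in the actual stock before libraries are assigned. NSD1 in HepG2 would probably fall in this limit, because its transcript is about 1% of TBP or less, whatever phenotypes have been published.

Here the targets are NSD2 and SETD2. Their control bands establish a measurable B, and the loss of those bands establishes a large f. The informative term therefore survives for both. Run the sixteen libraries as planned, test each arm against the control, and confirm key candidates with independent siRNAs or rescue as usual.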